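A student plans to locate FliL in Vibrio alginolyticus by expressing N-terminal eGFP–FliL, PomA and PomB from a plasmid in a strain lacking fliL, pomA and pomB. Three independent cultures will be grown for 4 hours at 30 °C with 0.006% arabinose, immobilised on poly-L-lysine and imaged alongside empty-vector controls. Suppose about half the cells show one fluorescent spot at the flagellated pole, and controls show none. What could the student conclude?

Let's start with what the camera detects, which is folded eGFP concentrated in one place. Blank controls make autofluorescence unlikely, and cleaved eGFP would give a diffuse glow. If FliL had no preferred location, we would expect a fairly even membrane outline.

Could aggregates mimic the spot? They can collect at poles, including the older, flagellated one. However, induction is modest, and we would expect aggregation to give some spots at the opposite pole or at both. One spot consistently at the flagellum favours real targeting.

Could the bulky tag interfere? It sits on the cytoplasmic end, across the membrane from FliL's main periplasmic domain. It might still reduce motor performance, but to mislead us about location it would have to create targeting to the flagellated pole. Disruption would more likely weaken that targeting.

We can therefore conclude that eGFP–FliL localises to the flagellated pole in about half the cells under these conditions, consistent with association with the motor. The remainder may have dim spots or lack a flagellum. Claiming normal motor function would need a swimming comparison with untagged FliL, and these images alone do not establish stator binding or dependence.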